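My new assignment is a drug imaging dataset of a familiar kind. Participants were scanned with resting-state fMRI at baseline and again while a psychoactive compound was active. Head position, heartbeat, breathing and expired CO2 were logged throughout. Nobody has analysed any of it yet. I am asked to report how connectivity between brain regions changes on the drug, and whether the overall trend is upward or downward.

What does this drug do to the body? I'll check that first, because altered physiology or movement can leave structured artefacts that survive regression and imitate coupling, however good the logs are. With ketamine, tissue or physiological regression can show mainly increases while independent component analysis (ICA) denoising shows mainly decreases. One pipeline therefore cannot settle my trend.

I need a joint regression of inspected spatial ICA noise components, physiological terms and 24 motion terms, with data and regressors high-passed at 0.01 Hz. Beside it I need physiology-only, tissue-only and ICA-only versions, each including motion.

I also need to separate removing noise from merely adding regressors. So I'll give the tissue model phase-randomised copies of the ICA and physiological regressors, each correlating with its original below 0.1 in magnitude. An ICA-like outcome would point to nonspecific signal loss.

Throughout, I'll test Fisher-transformed correlation differences with false discovery rate correction and call only agreements robust. Substantial or unknown drug noise favours ICA. If the disturbance is small, lighter cleaning may do, since ICA can take neural signal too.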